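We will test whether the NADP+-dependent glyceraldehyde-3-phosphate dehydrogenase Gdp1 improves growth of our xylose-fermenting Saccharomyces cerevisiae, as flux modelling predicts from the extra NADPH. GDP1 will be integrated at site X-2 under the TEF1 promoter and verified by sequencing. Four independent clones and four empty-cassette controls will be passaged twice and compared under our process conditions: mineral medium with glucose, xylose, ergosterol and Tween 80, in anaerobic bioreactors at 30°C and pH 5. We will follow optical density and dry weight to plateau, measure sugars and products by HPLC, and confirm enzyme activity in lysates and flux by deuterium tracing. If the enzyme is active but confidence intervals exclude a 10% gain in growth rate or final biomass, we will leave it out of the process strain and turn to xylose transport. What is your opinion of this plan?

If I imagine Gdp1 being dropped by mistake, my first suspect is an enzyme that works in lysates but carries little flux in cells, where it competes with the native NAD+-dependent dehydrogenases. The deuterium tracing addresses that gap. Hydrogen exchange with water can blur the size of the contribution, but the decision rests on measured growth, so an imprecise flux estimate would mainly affect the explanation.

Next I wonder whether the cells could offset the extra NADPH by reducing oxidative pentose phosphate flux, or whether xylose uptake could be too slow for cofactor supply to matter. Either might erase the predicted gain, and Gdp1 might perform differently after deleting ZWF1 or improving transport. However, those would be real reasons why this construct does not help this strain. The plan makes no claim about every possible background.

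Could the cultures hide a benefit? Oxygen would change the redox balance, and lipid starvation would cap growth in both groups, but anaerobic reactors with ergosterol and Tween 80 cover those risks. Glucose will probably dominate early growth, so a short experiment could miss an effect on xylose. Here, following biomass to plateau alongside sugars and products should reveal it, including any shift from xylitol to ethanol without extra growth. Dry weight also guards against changes in cell size distorting optical density.

That leaves the construct and the stopping rule. The TEF1 promoter is active on both sugars, X-2 is a well-established neutral site, and empty cassettes account for integration itself. Two passages should reduce preculture carryover while allowing little time for evolution. Because the intervals must exclude a 10% gain, noisy results would leave the question open instead of producing a false rejection.

I would go ahead as planned. I am fairly confident that the risk of missing a useful growth benefit is low, because the test uses the actual process conditions. If the enzyme is active and both measures exclude that gain, turning to xylose transport is reasonable.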